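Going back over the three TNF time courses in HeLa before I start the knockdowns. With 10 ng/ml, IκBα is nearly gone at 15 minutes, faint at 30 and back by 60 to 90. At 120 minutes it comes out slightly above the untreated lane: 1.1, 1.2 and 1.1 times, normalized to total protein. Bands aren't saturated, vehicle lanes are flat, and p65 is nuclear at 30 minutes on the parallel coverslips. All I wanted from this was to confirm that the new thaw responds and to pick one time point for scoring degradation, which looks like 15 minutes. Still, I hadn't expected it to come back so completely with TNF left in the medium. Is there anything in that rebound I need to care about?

No, that rebound is the normal negative feedback. NF-κB switches on the IκBα gene, and IKK activity falls from its early peak even with TNF still present, so newly made protein accumulates. A return to baseline or slightly above, like your 1.1 to 1.2 times, is expected.

Your thaw responds, and 15 minutes is a good time point for scoring degradation because it precedes substantial resynthesis. Go ahead with the knockdowns, keeping an untreated lane for each, since some may shift basal IκBα.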